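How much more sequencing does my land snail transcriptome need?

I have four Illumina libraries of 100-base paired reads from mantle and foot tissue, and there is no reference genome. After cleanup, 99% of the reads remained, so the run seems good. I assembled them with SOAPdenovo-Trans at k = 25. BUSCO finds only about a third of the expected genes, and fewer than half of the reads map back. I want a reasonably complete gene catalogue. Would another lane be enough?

What stands out is that 99% of your reads went into SOAPdenovo-Trans at k = 25. Such high retention suggests very light trimming, which can cost this assembler about half the BUSCO genes it would otherwise recover. Residual errors or adapters probably disrupt its graph, though that is unproven. Reprocess what you have before buying a lane.

1. Decide on the assembler, because the trimming follows from it. Trinity and Trans-ABySS are safer defaults, and they usually give slightly more complete assemblies after light trimming.

2. Run Rcorrector on the raw pairs, keeping the originals for any variant work.

3. If you stay with SOAPdenovo-Trans, put the corrected reads through Trimmomatic in paired mode with `ILLUMINACLIP:adapters.fa:2:30:10 SLIDINGWINDOW:4:15 MINLEN:30`, using your kit's adapter file. This is the crucial change. It cuts reads where mean quality over four bases falls below 15. You may lose nearly a quarter of them, and that is no reason to relax it.

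4. Reassemble at k = 25 and compare with the same corrected libraries trimmed lightly. Score BUSCO recovery, complete open reading frames and reads mapping back. If all three stay low, especially with raised GC content, look for surviving adapters and trim harder.

5. Test k = 21 and multiple k-mers on the strictly filtered reads against Trinity. Either can match or surpass its completeness, although multiple k-mers may reduce contiguity and accuracy.

6. Use all four libraries. Try both pooling their reads and assembling them separately before merging and clustering. Compare complete and duplicated BUSCO genes, since merging can add both genes and redundancy.

The evidence for these trimming settings comes from plants, and Q15 is not a proven optimum, so let step 4 decide for your snail. Consider more sequencing if genes are still missing afterwards.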